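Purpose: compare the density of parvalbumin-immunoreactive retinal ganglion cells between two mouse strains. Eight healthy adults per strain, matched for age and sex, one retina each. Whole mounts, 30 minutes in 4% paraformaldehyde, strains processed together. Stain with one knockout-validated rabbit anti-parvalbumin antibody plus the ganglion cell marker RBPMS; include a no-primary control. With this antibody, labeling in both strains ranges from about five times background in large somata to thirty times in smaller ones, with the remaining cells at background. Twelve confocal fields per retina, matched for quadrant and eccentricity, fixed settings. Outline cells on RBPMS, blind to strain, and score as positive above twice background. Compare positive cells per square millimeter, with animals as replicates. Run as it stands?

The comparison requires that a ganglion cell be scored the same way in both strains, so the question is whether any step could move cells across the threshold or distort the area counted.

Paraformaldehyde can mask epitopes, while brief fixation can let a small soluble protein such as parvalbumin escape. However, the weakest labeled cells in both strains sit at about five times background and would have to lose roughly 60% of their intensity to be missed. Fixation and mounting also alter tissue area, but shared processing and matched eccentricity apply that effect to both groups.

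The RBPMS stain could contribute signal to the parvalbumin channel through bleed-through or secondary cross-reactivity, which a no-primary control would not reveal. Either would brighten ganglion cells generally, whereas the observed pattern has distinct positives and a remainder at background. The parvalbumin antibody also legitimately labels some amacrine cells and axons. Outlining on RBPMS excludes the former, and confocal sectioning limits the contribution of thin axons to a whole soma.

Fixed settings must accommodate a sixfold range of positive signal. The brightest small cells might saturate, but a saturated cell still counts as one positive. The dimmer large cells could be selectively lost under a high cutoff, making a difference in cell size look like a difference in number. A cutoff of twice background, however, lies in the gap below both populations.

Finally, RBPMS outlines determine which cells are considered, but drawing them blind prevents strain-dependent selection. Matched fields account for regional gradients, and using animals as replicates carries the remaining sampling noise into the comparison.

None of these effects threatens the stated measurement, the density of parvalbumin-immunoreactive ganglion cells. The experiment should be run as it stands.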